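A virologist would naturally assume that integrated viral DNA, being inherited, can be counted as well late as early. Yet copies per cell fall in dividing primary T cells, probably because cells expressing viral genes are outgrown. A late count understates how much integration occurred.

Likewise, a plasmid encoding a bacterial defence against phages can emerge from a cloning strain with disabling mutations. Possibly the working system harms that host, favouring cells with broken copies, so a sound design appears defective.

In both cases, what is recovered seems to depend on which carriers multiplied.

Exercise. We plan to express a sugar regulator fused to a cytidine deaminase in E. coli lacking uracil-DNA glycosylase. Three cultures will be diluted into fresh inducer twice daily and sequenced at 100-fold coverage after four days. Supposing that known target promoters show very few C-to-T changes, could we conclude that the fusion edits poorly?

Solution. Many generations separate the first edits from their measurement. Any inherited change that slows division becomes rarer over such an interval. Edited cells may lose ground like the virus-expressing T cells, while less mutated neighbours prosper like the bacteria with broken plasmids. An effective fusion would then look feeble.

The conclusion is therefore unsafe. In Pseudomonas, editing can peak near 24 hours and then fall despite continued induction, probably through competition. In E. coli this is a suspicion to test. Induce fresh cultures at an OD600 of about 1.0, dilute fivefold into fresh inducer every 12 hours, and Sanger-sequence several known targets at 12, 24, 48 and 96 hours. Save pellets, and judge the fusion from the sample in which editing is highest.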